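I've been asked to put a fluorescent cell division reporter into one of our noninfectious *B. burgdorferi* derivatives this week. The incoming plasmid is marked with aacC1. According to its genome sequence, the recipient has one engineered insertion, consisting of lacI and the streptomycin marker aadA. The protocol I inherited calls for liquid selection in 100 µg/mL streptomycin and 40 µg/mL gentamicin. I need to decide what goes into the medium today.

I should make the medium as written, with 40 µg/mL gentamicin. A second marker gives me pause when the parent carries PflgB-aphI, since that kanamycin cassette can push gentamicin's minimum inhibitory concentration from about 20 to 80 µg/mL and let untransformed cells through. For such a parent I would titrate beforehand and use at least 80.

My recipient has only aadA, which gives no major protection against gentamicin. The ordinary doses therefore apply. I'll include my usual no-DNA control and check the candidates by PCR.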